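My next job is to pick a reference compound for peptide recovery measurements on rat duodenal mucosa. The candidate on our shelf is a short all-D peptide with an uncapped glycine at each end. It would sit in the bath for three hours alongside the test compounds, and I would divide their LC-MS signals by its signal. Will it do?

Normally I'd trust an all-D reference to stay constant, but glycine has no D form. All-D larazotide loses its terminal glycines on ischemia-injured pig jejunum ex vivo, lasting only about double the L form's time and giving another main fragment. Findings are mixed between labs, and carryover to my peptide or rats is uncertain.

So I'll first track intact peptide and products missing either or both ends. If it holds, I'll use it. If it decays, I'll keep incubations well below its measured half-life or choose another reference.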